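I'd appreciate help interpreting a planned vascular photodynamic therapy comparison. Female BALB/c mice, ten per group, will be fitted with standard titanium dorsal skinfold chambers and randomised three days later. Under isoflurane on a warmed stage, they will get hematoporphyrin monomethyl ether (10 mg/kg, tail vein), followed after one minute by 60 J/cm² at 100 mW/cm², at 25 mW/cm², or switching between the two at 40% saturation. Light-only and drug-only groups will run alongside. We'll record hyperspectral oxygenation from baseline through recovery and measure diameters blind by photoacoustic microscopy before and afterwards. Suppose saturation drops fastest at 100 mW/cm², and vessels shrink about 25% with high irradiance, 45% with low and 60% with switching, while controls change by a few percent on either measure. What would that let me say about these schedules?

Let's follow one vessel. It spends three days in a chamber, where injury or compression could restrict its flow. But control vessels live through the same thing and change by only a few percent, far too little to explain 25–60% narrowing, and we randomise after surgery.

Now the drug arrives and the light comes on. At 100 mW/cm², our vessel faces ten minutes of rapid oxygen consumption, which can starve the photochemistry. At 25 mW/cm², it gets forty minutes with better resupply. Circulating drug declines meanwhile, but that handicaps the slow schedule, so it cannot explain its advantage.

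By measurement, the slowly treated vessel has also had thirty more minutes under isoflurane and longer to constrict. Stable controls over that span dismiss anaesthesia alone. Extra response time could contribute to low beating high, but switching finishes sooner than low and constricts more, so time cannot explain the whole ranking.

We can therefore say that, at equal drug dose and fluence, switching gives the most acute constriction, followed by low and then high irradiance. The saturation traces are consistent with oxygen depletion limiting high irradiance, although they also reflect changing flow. Lasting closure, or 40% being the best threshold, would be separate claims.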